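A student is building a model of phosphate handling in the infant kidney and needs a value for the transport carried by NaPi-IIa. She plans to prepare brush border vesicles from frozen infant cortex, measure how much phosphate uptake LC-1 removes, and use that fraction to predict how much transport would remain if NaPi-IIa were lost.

**1. How would her planned input affect the prediction?**

She would likely predict too great a loss. LC-1 inhibits NaPi-IIb and NaPi-IIc as well as NaPi-IIa. In infant kidney vesicles, it removes about 20–40 percentage points more sodium-dependent uptake than the NaPi-IIa-selective compound BAY-767.

**2. What should she measure?**

She should divide every preparation among vehicle, 100 µM LC-1 and 100 µM BAY-767, all at 1% DMSO. Uptake runs for 10 seconds at 25°C and pH 7.4. The sodium-dependent part, U, is uptake in 125 mM NaCl minus uptake in 125 mM KCl. For each compound, percent block is 100 × (1 − U with inhibitor / U with vehicle).

**3. What goes into the model?**

The LC-1 value estimates all SLC34 transport. The BAY-767 value is a minimum for NaPi-IIa, assuming selectivity holds at that dose. These human estimates have not been checked against an independent NaPi-IIa measurement, and they describe vesicles, not reabsorption in a child. She should report both and enter the BAY-767 value as the minimum loss of vesicle transport.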